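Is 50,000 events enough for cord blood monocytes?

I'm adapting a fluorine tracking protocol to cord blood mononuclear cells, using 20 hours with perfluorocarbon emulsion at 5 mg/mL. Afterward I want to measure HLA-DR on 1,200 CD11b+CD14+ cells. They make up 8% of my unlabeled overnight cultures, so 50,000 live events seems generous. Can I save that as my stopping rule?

I would budget 300,000, calculated as 1,200 / (0.08 × 0.05), and stop on the monocyte gate. Overnight perfluorocarbon labeling can cut the measured monocyte fraction in PBMC about tenfold while viability stays high, which would overwhelm your margin. The 0.05 allowance has thin support, and cord blood needs its own pilot. Split several donations into labeled and unlabeled cultures, then use a factor slightly below your worst frequency ratio. Check absolute monocyte yields as well, since HLA-DR on a small recovered remnant may not represent the original population.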